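Anyone measuring fusion between two vesicle populations might assume that matching replicates make the answer safe. Yet exchanging the populations' fluorescent labels can greatly change the signal, possibly because dyes transfer or some vesicles fuse repeatedly. Neither arrangement is necessarily right. In general, repeats cannot test a choice that they all share.

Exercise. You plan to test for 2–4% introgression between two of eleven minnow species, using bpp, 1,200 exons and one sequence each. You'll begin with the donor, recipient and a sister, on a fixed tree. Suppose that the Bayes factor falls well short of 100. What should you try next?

Solution. The result would come from one of many defensible setups, and its interval says nothing about the others. The triplet model is your labelling arrangement. Abandoning the event could lose a real one, while stopping at the first favourable alternative could promote a false one. Unlike labels, though, there are two things to vary.

With single sequences, support for weak introgression can appear or vanish with the species included and the other gene flow modelled. Run all eleven species, and sets of about five containing lineages involved in major events. Fit each with and without those events, and report every Bayes factor beside the triplet's. Claim introgression only if support persists across analyses. A mixture of verdicts means that the event is unresolved.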